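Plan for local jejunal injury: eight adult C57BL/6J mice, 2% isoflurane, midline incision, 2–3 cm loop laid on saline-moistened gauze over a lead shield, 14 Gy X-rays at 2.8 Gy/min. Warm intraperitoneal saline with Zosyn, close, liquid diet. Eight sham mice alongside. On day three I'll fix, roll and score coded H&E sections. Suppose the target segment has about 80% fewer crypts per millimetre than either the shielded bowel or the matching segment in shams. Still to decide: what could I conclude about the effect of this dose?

Exteriorising a loop over lead confines the dose to a short length of jejunum while sparing the marrow and remaining bowel. At 2.8 Gy/min, the exposure takes five minutes. Rapidly dividing crypt cells arrest, undergo apoptosis or die attempting mitosis, and crypts left without a viable clonogenic cell disappear over the next few days. By day three, crypt density mainly reflects how many survived and began to regenerate. Heavy loss is expected after 14 Gy.

Could lifting out and handling the loop have caused the loss instead? The shielded bowel cannot fully answer that, because it is handled less. The matching sham segment can, since it goes through the same anaesthesia, exteriorisation, time on gauze, antibiotic and diet. Any damage from surgery alone is already in that baseline, and the irradiated segment is still 80% below it.

The kind of injury also fits radiation. Brief handling of a moist, perfused loop tends to cause transient ileus, mild inflammation and perhaps superficial villus damage, which repairs quickly. Destroying four crypts in five would take something like prolonged strangulation of the blood supply. Sham segments and shielded bowel having similar crypt densities further indicates that exteriorisation cost few crypts, if any. Handling does not explain this result.

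For the analysis, I will use one density per segment per mouse, with a paired comparison against shielded bowel and an unpaired comparison against shams, eight animals per group. Coded sections protect the counts from my expectations.

I could conclude that a single local dose of 14 Gy causes severe jejunal crypt depletion by day three, leaving about 20% of control density. The shams attribute the loss to irradiation, and the shielded bowel shows that it is localised to the exposed segment. I would report that reduction with its confidence interval as the acute effect of this dose.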